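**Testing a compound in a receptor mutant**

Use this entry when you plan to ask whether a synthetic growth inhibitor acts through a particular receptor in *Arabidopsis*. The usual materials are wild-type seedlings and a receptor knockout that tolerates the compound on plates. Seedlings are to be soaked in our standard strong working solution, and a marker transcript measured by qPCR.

One strong solution may understate the receptor's role. In 18-hour *Aspergillus fumigatus* mycelium treated for 15 minutes, high-dose fludioxonil partly induces target genes without the sensor NikA, whereas lower doses require it. Whether unrelated compounds behave similarly is an open question.

1. Give both genotypes vehicle and full, one-tenth and one-hundredth strength, because dilution can expose dependence.
2. Sample several times to catch delays.
3. If only wild type ever responds, keep your dose. If both match throughout, call the receptor unnecessary. If the knockout responds only at full strength, judge dependence at weaker doses that activate wild type.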